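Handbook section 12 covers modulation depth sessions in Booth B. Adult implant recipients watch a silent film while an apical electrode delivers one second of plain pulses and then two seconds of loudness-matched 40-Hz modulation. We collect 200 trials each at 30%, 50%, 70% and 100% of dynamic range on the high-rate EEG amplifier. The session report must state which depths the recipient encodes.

1. Score the steady-state response during modulation. Change responses usually disappear below full depth despite encoding, so their growth curves mislead.
2. Interpolate across pulses before filtering the opposite-mastoid-to-Cz channel, because artifact also contains 40 Hz.
3. Record full-depth runs at 34, 37, 40 and 43 Hz to verify removal. Divide the unwrapped phase-lag slope (degrees/Hz) by 360. Accept 0.030–0.050 seconds, and mark near-zero delays unmeasurable.
4. Test the 40-Hz Fourier coefficients with Hotelling's T². Report the shallowest significant depth as an upper bound, since weaker responses can escape detection.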